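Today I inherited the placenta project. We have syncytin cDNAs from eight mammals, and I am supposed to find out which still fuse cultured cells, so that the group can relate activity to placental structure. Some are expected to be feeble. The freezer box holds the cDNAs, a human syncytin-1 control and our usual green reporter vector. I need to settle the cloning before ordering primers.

The natural first move is to drop each untagged ORF in front of IRES-GFP and look for green syncytia. But that cassette can push a weak fusogen below detection while the cells still glow, and I would read the blank as an evolutionary loss. Syncytin-1 working in that vector would not reassure me, because a strong protein may tolerate what a feeble one cannot.

So I will build all eight in one backbone, untagged and with no second ORF on the transcript, and make my calls from those. GFP can go on its own plasmid in neighboring wells. I will use 293T cells, include empty vector and syncytin-1, and stain nuclei and F-actin to score how frequent and large the syncytia are.

If anyone has old negatives from the reporter vector, I will repeat them this way before considering tags, which can also impair fusion. The evidence for the cassette problem is thin, and I do not know whether syncytins suffer from it. I can check by scoring my weakest positive in both formats at the same times.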